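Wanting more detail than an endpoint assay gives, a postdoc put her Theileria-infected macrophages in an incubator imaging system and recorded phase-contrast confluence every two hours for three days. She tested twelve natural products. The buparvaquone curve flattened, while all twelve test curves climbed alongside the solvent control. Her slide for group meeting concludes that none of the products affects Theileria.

The curves support only "no effect on host growth." Macrophages may fill a well at full speed even when their parasite load has fallen about as far as it does under buparvaquone, and extra time points cannot reveal that loss.

She should fix cells from every treatment and control, stain with DAPI and anti-H3K18me1, and count parasite nuclei in at least 50 cells per condition across each of three experiments. The fractional drop in nuclei per cell relative to solvent, judged against control scatter, decides which products are active.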